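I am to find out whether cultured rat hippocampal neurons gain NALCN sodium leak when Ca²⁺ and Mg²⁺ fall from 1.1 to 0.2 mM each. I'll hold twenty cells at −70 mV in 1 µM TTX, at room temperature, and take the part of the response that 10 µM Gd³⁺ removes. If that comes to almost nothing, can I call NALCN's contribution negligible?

My only definition of this channel is whatever one inhibitor takes away. If an inhibitor touches two processes, I get their sum under one name, and opposing effects can sum to nothing. I remember that DL-AP5, used to block NMDA receptors, also boosts an acid-sensing channel near pH 7.0, which might hide the protection it gives injured neurons.

What could oppose my inward leak? In neocortical cultures, low divalents appear to recruit a voltage-dependent outward current that Gd³⁺ blocks too. For hippocampus that is only a suspicion, but it could make me dismiss a real leak, however many cells I patch.

So I'll step from −100 to −50 mV in both solutions, with and without Gd³⁺, and plot the Gd³⁺-sensitive part of the response. NALCN reverses near 0 mV, so reversal far below that would indicate contamination. In that case I'll take the value at −100 mV, where the outward current should be minimal, and multiply by 0.7 for the driving force at rest. I'll report this as rough, and never as an upper bound: scaling assumes constant conductance, and NALCN in cell lines can lose conductance with hyperpolarization, which would leave my figure too low.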